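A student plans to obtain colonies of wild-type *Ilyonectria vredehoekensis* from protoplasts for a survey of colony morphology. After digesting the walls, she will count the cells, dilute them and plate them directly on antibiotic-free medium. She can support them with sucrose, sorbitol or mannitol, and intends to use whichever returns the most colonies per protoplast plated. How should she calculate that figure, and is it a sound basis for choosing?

Begin with how a colony arises. If N protoplasts are plated and a fraction r rebuild their walls and grow, the expected colony count is C = N × r. Some colonies may instead come from hyphal fragments or spores that escaped digestion. Calling that background B gives r = (C − B)/N.

A transformation adds further requirements. A cell must survive PEG, acquire DNA and express resistance, so the count becomes roughly N × s × u × r, where s is survival and u is the fraction successfully transformed. Ranking sugars by r alone is then unsafe. This very species regenerates best on sucrose, yet with 40% PEG4000 it gives tens of times more transformants in 200 g/L mannitol buffer than in the same weight of sucrose or sorbitol.

The student, however, is plating wild-type cells directly, with no PEG, DNA or selection. The extra factors do not enter her count, and r is exactly the quantity she wants to maximize. Her usual measurement is therefore the right one:

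1. Count one protoplast preparation in a haemocytometer.
2. Dilute it in osmotically supported solution until colonies will be well separated.
3. Plate equal numbers on replicate plates of each medium, keeping the other ingredients constant.
4. Dilute a parallel sample in water to burst the protoplasts, and plate it equivalently to estimate B.
5. Incubate all plates together, and count before the colonies merge.
6. Calculate 100 × (C − B)/N for each medium, and average the replicates.

She can expect sucrose to return several times as many colonies as mannitol. She should choose by regeneration rate as planned, and pour sucrose plates for the survey if her counts agree.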